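Living cells respond to the reagents we use to study them, and when every sample gets the reagent, nothing untreated remains for comparison. Congo red, mixed into agar to stain bacterial polysaccharide, can slow the growth of mutants with leaky envelopes. They leave less material to colour, and are mistaken for poor producers.

The error can also run upward. Glowing probes that latch onto an engineered RNA can make that RNA more plentiful, probably by prolonging its life. Even a perfectly accurate count then overstates what the cell would normally contain.

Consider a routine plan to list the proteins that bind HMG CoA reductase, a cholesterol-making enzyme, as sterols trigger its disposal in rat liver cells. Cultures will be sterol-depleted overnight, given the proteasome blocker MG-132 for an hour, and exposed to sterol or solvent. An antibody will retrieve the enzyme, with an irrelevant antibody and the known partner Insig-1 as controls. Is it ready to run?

Like the stain and the probe, the blocker reaches every culture while it is alive, and neither control tests its influence. In human fibroblasts, it preserves reductase and increases attached Insig-1, yet reduces attached UBIAD1, an authentic partner. The evidence is scant, so for liver cells this is a suspicion, but the list could have gaps that the controls would never reveal.

Revise the plan first. Use a drug-free time course, including 30 and 45 minutes, to find when partners have arrived and enough enzyme remains. Run the search at that time without MG-132, checking that Insig-1 and UBIAD1 both rise with sterol. Before striking off any protein tested only with the blocker, test it again with and without.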